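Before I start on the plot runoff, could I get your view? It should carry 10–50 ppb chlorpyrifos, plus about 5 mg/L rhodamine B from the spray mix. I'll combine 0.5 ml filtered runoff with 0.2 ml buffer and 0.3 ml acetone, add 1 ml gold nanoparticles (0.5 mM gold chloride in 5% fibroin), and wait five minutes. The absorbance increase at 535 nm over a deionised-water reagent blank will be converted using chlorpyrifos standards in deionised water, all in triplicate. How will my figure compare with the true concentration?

Picture what a rhodamine B molecule meets on its way to your cuvette. Being water-soluble, it mostly passes the filter, and it is then diluted fourfold into buffer, acetone and fibroin. Nothing in that five-minute wait destroys its chromophore. It may bind protein or gold, which can shift its spectrum or quench its fluorescence, but it still absorbs green light. Its peak lies near 554 nm, with a strong shoulder across 535 nm, and neither your blank nor your standards contain it.

Your 5 mg/L becomes about 2.6 µM in the cuvette. With a rough extinction coefficient of 60,000 per molar per centimetre at 535 nm, that adds about 0.15 absorbance in a 1 cm cell. Chlorpyrifos arrives at only about 7–36 nM and must signal by perturbing gold whose total absorbance is roughly 0.7. For the dye to be a minor error, that trace would have to change the gold's absorbance by more than its entire starting value, which is implausible. Other farm chemicals might also perturb the particles, but none is known to be present at a comparable level.

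A chlorpyrifos molecule has a different journey. It is hydrophobic, so it can stay behind on sediment, plastic or the filter. Those losses could be appreciable and would lower your figure, but even complete loss would leave the dye signal standing.

Your figure will therefore be too high, probably severalfold or more, and dyed runoff containing no chlorpyrifos would read positive. For each sample, subtract a matching mixture made with gold-free fibroin, zeroed against its deionised-water equivalent. Check that correction with 5 mg/L dye alone and with dye plus known chlorpyrifos, carried through filtration. Standard addition alone will not remove this offset. If the remaining signal is small beside the correction, extract the chlorpyrifos and measure it by GC-MS or LC-MS.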